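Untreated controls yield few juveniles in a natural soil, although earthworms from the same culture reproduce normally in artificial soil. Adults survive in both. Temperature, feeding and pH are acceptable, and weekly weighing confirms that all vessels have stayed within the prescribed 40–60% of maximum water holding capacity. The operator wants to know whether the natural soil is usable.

Suspect dryness before rejecting the soil. Small pores hold water so tightly that fine soil can be around −1,600 hPa even at 60% of capacity. Repeat with both soils at the matric potential of artificial soil at 55%, roughly −40 hPa (pF 1.6). Read the required water content from a retention curve, or start at 70% of capacity, 75% for fine soil, and adjust by tensiometer. Accept and document values around 65–80%. This target has been tried in few soils, so check that control reproduction recovers.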